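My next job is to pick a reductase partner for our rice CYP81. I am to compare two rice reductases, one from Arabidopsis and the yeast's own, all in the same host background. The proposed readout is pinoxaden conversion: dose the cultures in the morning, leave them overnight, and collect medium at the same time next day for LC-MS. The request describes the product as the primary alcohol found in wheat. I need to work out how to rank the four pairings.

Ordinarily I would integrate the alcohol peak and choose the largest, but that could leave me comparing four baselines. Grass CYP81s that oxidize pinoxaden give the carboxylic acid in day-long yeast cultures, without detectable alcohol in the medium. I could end up rejecting a perfectly good reductase, or the P450 itself.

So the target list comes first. Allowing for loss of the ester, I need [M+H]+ 347.160 for the acid, 331.165 for the aldehyde and 333.181 for the alcohol. I expect acid the next morning, though I want to see what this rice enzyme does in our host.

I will grow independent transformants of each pairing, with a matching control that carries the same reductase and an empty P450 vector. All will get the same dose at the same cell density. I will take medium at about 3 hours as well as 24, and search both samples for all three ions. Once fragmentation or a standard confirms the acid, any that depends on the P450 counts as conversion.

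For the ranking, I can compare acid between cultures after adjusting for biomass. If other products appear, I need calibration before summing them, since their signals per mole can differ. I will also watch the remaining substrate. If several pairings exhaust it overnight, the early sample will separate them better.

A pairing that gives nothing goes into a microsomal assay with the same search. I won't move the whole comparison there, because microsomes miss some activities seen in cells, just as cells miss some seen in microsomes. If the two disagree, I will repeat them with matched doses. Tralkoxydim can tell me whether a silent pairing works at all, but it cannot prove the pinoxaden blank is real.

I will amend the request today and rank the partners by confirmed oxidation products, with the acid as my main readout.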